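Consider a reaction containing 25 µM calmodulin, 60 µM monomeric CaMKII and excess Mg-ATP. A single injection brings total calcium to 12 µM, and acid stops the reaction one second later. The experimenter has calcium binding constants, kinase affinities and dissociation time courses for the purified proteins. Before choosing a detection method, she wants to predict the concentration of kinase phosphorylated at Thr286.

The prediction depends above all on treating calcium loading as a process that takes time and uses up calcium. Calculating fully loaded calmodulin (CaM4) from an equilibrium equation can raise predicted phosphorylation a hundredfold or more. The likely reason is that the N-lobe gains and loses calcium quickly while the C-lobe fills slowly, and scarce ions are scattered over many molecules. Few ever hold four at once.

Allowing only CaM4 to bind kinase causes an opposite error, since calmodulin usually binds first and finishes loading afterward. That loss is only severalfold and cannot cancel the excess. Build the model in six steps.

1. Treat the injection as finite, so that free and bound calcium always sum to 12 µM.
2. Give each lobe zero, one or two ions. Write mass-action equations for these nine states and their nine kinase-bound counterparts, starting from calcium-free protein.
3. Require every binding cycle to satisfy Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fit the dissociation curves to apportion this ratio between on and off rates.
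4. Let calmodulin-bound subunits pair and phosphorylate at about 1 per second with CaM4, or 10 to 20 times slower with one full lobe. Integrate to one second.
5. Sample the uncertain parameters and rank their partial rank correlations with that output. Expect pairing affinity to matter, along with kinase affinity for calcium-free calmodulin when calcium is low.
6. Plot free calcium and every loading state. All CaM4 species together must stay at or below 3 µM, one quarter of the calcium supplied.

The error sizes above come from well-mixed monomer models and have not been validated experimentally. They apply below roughly 50 µM calcium and within about five seconds. Run both calculations for your own mixture, and check a pilot time course before committing to a detection method.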